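When several things feed one number and we assign it all to one of them, we get too much of that one.

Take a standard biodegradability test. You stir a polymer with sewage sludge and count the dissolved carbon that disappears as eaten. But carbon can leave solution uneaten, probably as fragments sticking to sludge or glass. Oxygen uptake, which reflects actual metabolism, can give a far lower figure.

Or take the calf thymus protein fraction long regarded as histone H3. Other histones come through the same purification and may outweigh it. The balance weighs them all, so your supposed H3 dose is too high, and any effect may belong to another protein.

Neither measurement asks what it is counting. Bring that thought to yeast.

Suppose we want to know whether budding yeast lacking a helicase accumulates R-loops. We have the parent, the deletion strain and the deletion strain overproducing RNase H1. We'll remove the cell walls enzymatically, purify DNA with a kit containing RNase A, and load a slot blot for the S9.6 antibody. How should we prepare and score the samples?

Antibody binding is our vanished carbon, and DNA:RNA hybrid is the part really eaten. Double-stranded RNA binds S9.6 too, and can outlast RNase A, just as unwanted histones outlast purification. We could blame the deletion for hybrids it never made.

Won't the third strain protect us? In E. coli, this RNA can give a signal that peaks in an R-loop-prone mutant and declines when RNase HI is overproduced. Rescue therefore cannot identify a hybrid. RNA interferes with hybrid mapping in yeast too, but whether it follows these strains is a suspicion to check.

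So divide every sample into 300 ng portions. Give one 2 units of RNase III, which cuts double-stranded RNA, give another that plus RNase H, and mock-digest a third. After three hours at 37°C, clean up and load equally. The drop from mock to RNase III should show the contamination. Score as hybrid only the further drop with RNase H.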